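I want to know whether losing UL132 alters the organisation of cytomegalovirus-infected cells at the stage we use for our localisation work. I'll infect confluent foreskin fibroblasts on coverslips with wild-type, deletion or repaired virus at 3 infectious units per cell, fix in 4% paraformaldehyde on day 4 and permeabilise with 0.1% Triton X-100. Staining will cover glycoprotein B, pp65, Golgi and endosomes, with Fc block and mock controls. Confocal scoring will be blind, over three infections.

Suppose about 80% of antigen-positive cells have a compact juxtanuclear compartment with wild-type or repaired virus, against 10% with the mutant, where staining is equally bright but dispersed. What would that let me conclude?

Day 4 is a single snapshot, so a compartment that forms late would look the same as one that never forms. That would matter for a claim that the mutant can never build one, but the question here is how cells are organised at the stage used for localisation, and either explanation means they differ then. A general lag in infection is also a poor fit. Infectious input is matched and high, only antigen-positive cells are scored, and glycoprotein B and pp65 are equally bright, so the mutant has accumulated structural proteins without gathering them in the usual place.

A fall from 80% to 10%, scored blind over three infections, is far beyond ordinary scoring variation. Restoration in the repaired virus ties it to the deletion, while the Fc block and mock controls support the specificity of the staining.

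I could conclude that losing UL132 markedly disrupts organisation of the juxtanuclear assembly compartment in fibroblasts at day 4, leaving these markers dispersed in most infected cells without an evident drop in their abundance.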